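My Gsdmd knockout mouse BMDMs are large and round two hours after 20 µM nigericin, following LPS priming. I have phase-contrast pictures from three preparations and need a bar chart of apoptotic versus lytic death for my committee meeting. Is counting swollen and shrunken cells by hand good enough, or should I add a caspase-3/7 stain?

Repeat it with 5 mM ATP before counting. Nigericin can swell these knockouts, probably osmotically, even when their apoptotic caspases are active, so your chart could badly understate apoptosis. The stain alone won't rescue it, since pyroptotic cells also turn positive. Film it together with propidium iodide. Shrinkage and fragmentation with the caspase signal clearly first mean apoptosis, while swelling with both signals together, as in wild type, means lysis. Not every lab sees this trigger difference, so try both on your cells alongside a cleaved caspase-3 blot.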